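An alteration aimed at one property often reaches another that depends on the same material. Mutating a bacterial small RNA to break one contact with a messenger can break a second contact made by the same bases. Repairing only the first may then fail to restore regulation, and a real interaction is dismissed.

Likewise, washing lipids from fixed brain nearly erases its MRI contrast. But the detergent treatment also swells the tissue and can remove iron, so blaming lipids alone probably exaggerates their share. The mechanisms differ, but each experiment changes more than its designer counted.

**Worked case**

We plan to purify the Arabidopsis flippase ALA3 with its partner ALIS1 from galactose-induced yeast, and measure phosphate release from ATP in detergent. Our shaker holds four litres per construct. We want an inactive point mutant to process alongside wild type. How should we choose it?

Disabling the pump is another supposedly single change. Here the counterpart of the second contact, or the swelling, could be loss of the complex itself. That would deplete accompanying contaminants, whose activity we might assign to ALA3.

In yeast Drs2p–Cdc50p, replacing the phosphorylated aspartate (D560N) severely lowers expression and yield of both subunits, whereas the inactive dephosphorylation mutant E342Q purifies normally. ALA3 needs its own check. Make both equivalents, purify from small cultures, and blot both subunits in eluates representing equal culture volumes, beside wild-type dilutions. Choose the glutamate-to-glutamine mutant if it matches wild-type yield and lacks lipid-stimulated activity.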